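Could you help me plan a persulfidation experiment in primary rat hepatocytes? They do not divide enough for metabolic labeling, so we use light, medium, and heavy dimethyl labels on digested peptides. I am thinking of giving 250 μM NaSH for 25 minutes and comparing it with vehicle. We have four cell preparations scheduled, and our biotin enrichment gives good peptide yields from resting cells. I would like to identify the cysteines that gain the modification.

Give your third channel to a polysulfide positive control, and run a pilot before using those preparations. Whatever the labeling chemistry, sulfide cannot directly modify reduced thiols. Your pulse could raise virtually no sites in an assay where polysulfide, or several hours of GYY4137, raises the majority. The evidence is mixed, since sulfide salts can boost total persulfidation in some cell types after 1 to 24 hours. The explanation has not been tested, so find out how your hepatocytes behave.

1. Treat matched dishes with vehicle, freshly dissolved NaSH as planned, or 200 μM Na₂S₄ for 30 minutes.
2. Stop with trichloroacetic acid and react the denatured proteins with iodoacetyl-biotin. Remove excess reagent and digest without reduction.
3. Dimethyl-label the digests, combine them, and save an unenriched portion. Bind the remainder to streptavidin, release persulfide peptides with TCEP, and alkylate with iodoacetamide.
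4. Exclude eluted peptides lacking cysteine. Divide each donor-to-vehicle ratio by the median for non-cysteine peptides in the unenriched portion. Centering on the eluate would remove a real overall rise.
5. Count bead-retained peptides carrying both the biotin and iodoacetamide labels to assess disulfide-linked false positives. Expect roughly 1-2%.
6. Read the two donors together. If NaSH shifts the distribution, continue. If only Na₂S₄ does, your pulse gave no detectable induction. If neither does, check reagents, capture, and normalization.
7. If NaSH alone is flat, measure total persulfidation in matching dishes. Then use polysulfide to map susceptible cysteines, or explore sulfide doses and durations in cells if sulfide is your real interest.
8. Run four replicates with rotated labels, requiring quantification in three. Accept increases of at least 1.3-fold with p ≤ 0.05 by a one-sample t-test of log ratios. A handful of hits should also survive multiple-testing correction.

Detection favors abundant proteins, so a flat result leaves room for rare sites and for other effects of sulfide.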